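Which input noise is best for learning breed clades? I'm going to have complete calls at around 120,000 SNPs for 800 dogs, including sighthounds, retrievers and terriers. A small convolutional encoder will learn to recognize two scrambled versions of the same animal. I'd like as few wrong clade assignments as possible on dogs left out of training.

Flip alleles as your main noise, sending 0 or 2 to 1, and 1 to 0 or 2 equally often. Draw each version's rate uniformly from near zero to 0.99, since unrealistic rates are tolerated. Add masking only as a supplement. Alone, it makes about four times as many held-out mistakes, and turning it up won't help.

Check your own encoder with masking, flipping and both, scoring left-out dogs by their three nearest training neighbors. Keep flipping if its margin exceeds the variation across seeds, and otherwise choose your best scorer.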